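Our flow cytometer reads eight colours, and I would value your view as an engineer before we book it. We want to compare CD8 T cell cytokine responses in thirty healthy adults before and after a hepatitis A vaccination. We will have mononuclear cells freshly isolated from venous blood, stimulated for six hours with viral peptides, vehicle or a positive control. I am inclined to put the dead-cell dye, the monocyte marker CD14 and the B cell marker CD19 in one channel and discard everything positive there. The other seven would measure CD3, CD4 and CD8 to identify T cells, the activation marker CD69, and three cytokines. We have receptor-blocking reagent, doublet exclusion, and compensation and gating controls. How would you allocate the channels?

Sharing a channel costs you the ability to tell its signals apart, which matters only if you would treat them differently. Dead cells, monocytes and B cells are all headed for exclusion, so you lose nothing you need. Separating them would take two more channels and force out markers that answer your question.

The combined signal could be bright enough to spill into a cytokine detector and blur weak positives. However, that spillover belongs to the events carrying the dye, and you discard those events. The live T cells you retain carry only low background staining, and your compensation and gating controls let you place the boundary. The three exclusion signals need not be equally bright, provided each separates from that background.

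You could also lose real responders if they picked up an exclusion marker. CD8 T cells ordinarily express neither CD14 nor CD19 appreciably, so the main routes are nonspecific antibody binding and attachment to another cell. Receptor blocking and doublet exclusion keep such artefacts from muddying the gate, while fresh cells stimulated for only six hours should remain largely viable. Conversely, a monocyte that loses some CD14 would still have to pass your CD3 and CD8 gates to be counted.

Finally, vaccine-specific CD8 cells may be rare, so a little background could rival the response. That favours your layout, because dead cells and monocytes are major sources of false cytokine positives. The vehicle sample measures what remains, CD69 supports the identification of activated cells, and the positive control distinguishes a small peptide response from cells that cannot respond. Sampling each person before and after also accounts for differences in baseline.

I would allocate the channels exactly as you propose, with the dead-cell dye, CD14 and CD19 together, and one each for CD3, CD4, CD8, CD69 and the three cytokines. I am confident this is a sound use of eight colours, so go ahead and book the instrument.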